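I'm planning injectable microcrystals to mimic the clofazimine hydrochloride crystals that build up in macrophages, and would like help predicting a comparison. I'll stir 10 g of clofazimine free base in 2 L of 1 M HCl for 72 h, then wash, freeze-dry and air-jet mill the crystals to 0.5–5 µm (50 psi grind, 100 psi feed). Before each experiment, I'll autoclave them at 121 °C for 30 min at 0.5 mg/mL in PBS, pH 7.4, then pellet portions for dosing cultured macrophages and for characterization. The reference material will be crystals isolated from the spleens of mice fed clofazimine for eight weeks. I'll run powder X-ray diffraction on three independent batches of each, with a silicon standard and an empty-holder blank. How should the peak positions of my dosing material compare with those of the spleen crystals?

Powder diffraction peak positions report the crystal lattice, so matching peaks require the same solid form. Clofazimine is a weak base with an extremely insoluble neutral form, and its hydrochloride is stable in acidic, chloride-rich surroundings such as lysosomes. Near neutrality, the salt tends to give up HCl and recrystallize as free base.

Milling should mainly broaden peaks, but your autoclaving step favours that conversion. At 0.5 mg/mL you have about 1 mM salt against roughly 10 mM phosphate, enough buffer to absorb all the released acid. The chloride in PBS is unlikely to protect it at pH 7.4, and micron-sized particles at 121 °C should react quickly.

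I therefore expect your dosing material to differ from the spleen crystals, showing free-base reflections with the hydrochloride peaks weakened or absent. The extent of conversion needs measuring, so run free base and milled salt before and after autoclaving. To retain the salt, prepare it aseptically or validate dry sterilization, then suspend it just before dosing and recheck the pattern.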